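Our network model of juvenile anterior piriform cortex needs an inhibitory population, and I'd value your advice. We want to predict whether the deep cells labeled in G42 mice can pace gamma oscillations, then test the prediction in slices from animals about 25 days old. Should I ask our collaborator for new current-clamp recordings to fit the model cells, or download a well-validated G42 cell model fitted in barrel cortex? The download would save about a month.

The downloadable model was fitted in neocortex, and your cells are in piriform cortex, where this line labels cells that fire very differently. Ask for the recordings.

At that age, expect strong adaptation, input resistance near 450 MΩ, spikes around 1 ms wide and a ceiling near 70 Hz. A neocortical model would have about a seventh of the resistance and three times the maximum rate. Your gamma prediction depends on how easily the cells are recruited and whether they keep firing, so it would rest on the wrong properties.

1. Have your collaborator patch about five piriform and five neocortical G42 cells in the same slices, at the age and temperature of your eventual test. Start with small currents in piriform.

2. Compare input resistance, spike width and maximum rate with published values. If both groups are off, resolve questions of technique, age or the line before fitting. If both match, the published values are usable. The expected outcome is that only piriform differs.

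3. In that event, fit the model to the piriform traces, adding cells to capture their spread. Include adaptation and the full relation between current and firing, since changing resistance alone would leave fast-spiking dynamics in place. Check the fit against traces you held back.

4. Request PV staining. Positive reporter cells would suggest a local PV variant. Negative ones among stained neighbors might be another type, immature or too faint to detect. G42 probably picks out a small, distinct population here, so name it "G42-labeled" in the model.

5. Before letting it supply all PV inhibition, compare its density and firing with local PV-Cre cells, even if step 2 shows a match. Piriform PV-Cre cells in layers 2/3 are fast-spiking. If the network needs a general PV population, base that on PV-Cre recordings confirmed by staining.

Spend the month, and run the gamma simulations with the locally fitted cells.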